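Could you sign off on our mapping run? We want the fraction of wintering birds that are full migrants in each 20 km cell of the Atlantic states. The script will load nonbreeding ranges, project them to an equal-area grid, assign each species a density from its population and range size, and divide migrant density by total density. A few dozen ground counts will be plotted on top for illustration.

Summer visitors leaking into a winter map would be most reviewers' first thought, but your nonbreeding ranges exclude them.

What stops me signing is that an overall average is being treated as though it held at every location. When such figures serve as weights, the largest ones govern the answer everywhere, whether or not they belong there. The result can be less accurate than using no weights.

In your script, a blackbird concentrated in a few enormous roosts becomes abundant throughout its range. Misplaced dominance of that sort is probably why these densities give winter migrant fractions that bear little relation to ground counts. You could report peaks that don't exist while flattening the real ones.

Please make one vote per species the default. It usually comes at least as close to the fraction of individuals seen on the ground. For each cell, divide full migrant species by all species, keeping altitudinal migrants and nomads as separate classes. Then put your counts to work. Correct them for effort, check within sites whether migrant species are markedly more or less abundant than the rest, and hold out well-spaced sites. Regress each version's mapped fractions on the observed ones, with the same species in both, and report R² and slope. Unless the density version improves on the plain species fraction, leave that step out.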